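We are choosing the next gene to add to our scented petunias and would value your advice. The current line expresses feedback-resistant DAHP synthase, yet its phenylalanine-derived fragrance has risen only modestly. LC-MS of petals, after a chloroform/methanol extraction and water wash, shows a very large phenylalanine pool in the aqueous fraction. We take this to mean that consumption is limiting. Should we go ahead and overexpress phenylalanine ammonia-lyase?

Verify that pool before cloning. Your line may be accumulating arogenate, which unbuffered extraction converts to phenylalanine, placing the apparent bottleneck one step too late.

Extract more petals, partitioning one aliquot with water and another with cold pH 10 aminomethylpropanol buffer. Freeze-dry both, and take up the buffered sample in 80% methanol plus 1 mM NaOH. Separate by HILIC and assign phenylalanine by retention time, because arogenate produces identical ions in the spectrometer.

If phenylalanine stays high, the lyase remains a reasonable candidate. If it falls while arogenate rises, consider arogenate dehydratase first.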